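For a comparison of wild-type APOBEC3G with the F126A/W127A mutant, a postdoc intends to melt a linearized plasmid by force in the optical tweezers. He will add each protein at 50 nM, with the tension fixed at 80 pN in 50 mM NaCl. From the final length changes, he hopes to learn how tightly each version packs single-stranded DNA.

Traces like these come from a taut strand with its melted partner still attached. Most of the shortening needs that partner, and the total is about ten times what APOBEC3G produces on one strand. The mutant gives about the same final change as wild type, so agreement between them would be false reassurance.

He should first remove the partner strand by T7 DNA polymerase exonucleolysis at 50 pN. With the buffer restored and the force back at 80 pN, he should measure each protein's shortening and judge packing from those values only.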